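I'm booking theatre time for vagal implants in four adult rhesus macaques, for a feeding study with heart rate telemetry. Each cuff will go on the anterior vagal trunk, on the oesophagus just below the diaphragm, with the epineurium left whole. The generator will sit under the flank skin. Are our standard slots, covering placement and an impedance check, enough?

Wrapping an unopened nerve does invite a question about its contents. If a second nerve is bound to it, both get stimulated, and the effects of one are credited to the other.

This matters in the rhesus neck, where the sympathetic trunk can lie against the vagus or fuse with it. A shared cuff can turn cardiac slowing into acceleration, so cervical implants need time for separating the nerves and testing with 30-second trains.

But the trunk can only be caught if it passes through the cuff site. At the diaphragm, the sympathetic chains lie back against the spine, while your target is on the front of the oesophagus. There is no adjoining trunk to dissect away. Book your standard slots, preserve the epineurium, and check impedance before closing as you normally would.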